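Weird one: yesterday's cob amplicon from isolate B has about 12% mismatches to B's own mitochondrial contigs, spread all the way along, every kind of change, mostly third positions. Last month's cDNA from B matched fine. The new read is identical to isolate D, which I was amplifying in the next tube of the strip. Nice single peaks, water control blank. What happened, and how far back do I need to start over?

You almost certainly sequenced D's product under B's name, and at most you should need to repeat yesterday's PCR. Scattered differences of every kind, mostly at third positions, are ordinary divergence between isolates, whereas editing would favour particular substitutions.

There are three plausible routes, likeliest first:

- The tubes were swapped or the strip was reversed during PCR, cleanup or sequencing submission, or the files were mislabelled. If D's read comes back as B, that settles it.
- D's template went into B's tube. Both reads would then be D, and the water would still be blank. Minor carryover fits less well because it usually gives mixed peaks, unless B amplified poorly.
- The B template tube is itself mislabelled or contaminated, which is mainly a concern if it is a different prep from last month's.

Check D's read and the submission sheet first, if you sequenced both. Then repeat the PCR from the same B template, alongside last month's good B cDNA and a water control. Use fresh reagent aliquots, filter tips and individually capped tubes, leave D off the bench, and sequence both products.

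- If both read as B, it was a one-off handling slip, and you can discard yesterday's product and carry on.
- If only yesterday's template reads as D, remake it, going back to the RNA for cDNA or to the cells for DNA, and recheck anything else made from it.
- If both read as D, suspect D amplicon in a shared reagent or pipette, so clean with dilute bleach and replace your working stocks.

Only if a fresh extraction also gives D would I question the culture, in which case sequence its 18S and return to a frozen stock if needed.

Treat the other samples from that strip as unverified until you have checked them against their own contigs, since a reversal would affect them too. Marking one end on the tube body helps prevent a repeat.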